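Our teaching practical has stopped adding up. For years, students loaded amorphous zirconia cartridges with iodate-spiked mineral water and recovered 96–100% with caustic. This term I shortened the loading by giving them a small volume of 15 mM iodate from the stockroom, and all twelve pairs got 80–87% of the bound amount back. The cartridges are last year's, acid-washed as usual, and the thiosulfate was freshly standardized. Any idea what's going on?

The switch to 15 mM iodate is the likely cause, since all twelve pairs shifted together. You raised the concentration and also lost the mineral water's sulfate. Concentrated pure iodate leaves a fraction on zirconia that resists caustic, whereas dilute iodate with sulfate usually strips almost completely. Sulfate may block the strongest binding sites, though which change matters more is uncertain. I'd dilute the stock into the same mineral water at the old concentration, and save time by loading less or preloading the cartridges.

The other good candidate is bookkeeping. Each millilitre of feed left in a cartridge now carries 15 µmol, so a discarded rinse can take away iodate that students count as bound. Have them titrate the effluent and rinse together. Titrate the stock too, because if it is weaker than labelled, everyone will overestimate uptake.

To settle it in an afternoon, load two spare cartridges the old way and two the new way with the same total iodate, and titrate every fraction, making sure the caustic ones end up properly acidic. If counting the rinse closes the gap, it was bookkeeping. If only the concentrated pair stays low, soak those overnight in 0.5 M NaOH and look for the missing iodate. If both pairs are low, suspect aged cartridges or carbonated caustic, and try fresh NaOH first.

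Give this term's cartridges that stronger soak before their usual acid wash, or leftover iodate could push the next class above 100%.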